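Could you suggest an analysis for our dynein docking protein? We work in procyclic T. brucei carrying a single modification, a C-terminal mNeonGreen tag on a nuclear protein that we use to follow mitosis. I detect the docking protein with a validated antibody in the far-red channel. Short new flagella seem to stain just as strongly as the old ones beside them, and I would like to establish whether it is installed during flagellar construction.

Your tag sits on the nuclear marker, so the antibody is reporting an unmodified docking protein. C-terminal tagging can disguise late incorporation when the protein being timed carries the tag, possibly because its transcript loses the native 3′ untranslated region or its contacts change. Neither applies to your target.

Proceed with the images you have. In each dividing cell, measure far-red intensity per micrometre above background, then divide the posterior, new flagellum's value by the anterior one's. Ratios close to one across new flagellum lengths support installation during construction.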